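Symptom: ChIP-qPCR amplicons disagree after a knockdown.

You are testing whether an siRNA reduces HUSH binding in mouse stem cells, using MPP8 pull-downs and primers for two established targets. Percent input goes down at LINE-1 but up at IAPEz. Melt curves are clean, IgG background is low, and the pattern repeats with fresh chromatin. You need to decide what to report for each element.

Likely cause: MPP8 also binds without HUSH, particularly at TRIM28-bound LTR elements such as IAPEz, so its recovery can increase while the complex departs.

Action: Immunoprecipitate the defining subunit TASOR, ideally endogenously tagged, from both control and knockdown chromatin. Group amplicons by TRIM28 occupancy and calculate log2(knockdown/control) from percent input for each subunit. Judge HUSH by TASOR. If TASOR decreases where MPP8 increases, report HUSH loss with more independent MPP8 binding. Until then, report only the MPP8 changes and call HUSH occupancy at TRIM28-bound amplicons unresolved.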